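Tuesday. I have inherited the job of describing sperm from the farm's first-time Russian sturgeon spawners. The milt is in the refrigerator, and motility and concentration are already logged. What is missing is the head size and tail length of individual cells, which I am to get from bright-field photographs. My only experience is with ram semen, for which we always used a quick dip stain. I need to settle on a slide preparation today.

My ram routine won't transfer. In this fish, Diff-Quik swells even fixed heads, and eosin alone swells them too. Cutting the exposure enough to protect the head would leave me without a readable tail, so I should change the stain.

I'll use Spermac: fixative for 5 minutes, air-drying at 37 °C for 15, then A, B and C for 1 minute apiece, each followed by tap water. That should give visible tails and dimensions near electron microscopy values. I'll inspect the first dried slides for rounded heads before continuing.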